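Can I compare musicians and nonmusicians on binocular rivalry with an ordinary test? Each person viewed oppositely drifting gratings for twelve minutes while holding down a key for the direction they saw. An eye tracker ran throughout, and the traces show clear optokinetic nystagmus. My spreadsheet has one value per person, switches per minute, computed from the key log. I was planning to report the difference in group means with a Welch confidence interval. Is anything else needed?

Best answer: Your plan is fine.

The nystagmus might make a reader wonder about calibration. That becomes necessary when software infers the switches from eye movements. Such a detector can add false switches at a steady rate while missing a fraction of real ones, so slow switchers read too high, fast switchers read too low, and a group difference shrinks. This can happen even when its counts correlate well with reports.

Your rates come from the key log, however. No eye movement detector contributed to them, so you have no detector errors to undo.

Count a switch whenever the report passes from one exclusive direction to the other. If someone goes from leftward to mixed and back to leftward, do not count it. Divide by viewing time, plot the individual rates to check for strong skew or outliers, and compute the difference in means with its Welch interval, keeping each person as one observation. Describe the outcome as the reported switch rate, and present the difference as it stands.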